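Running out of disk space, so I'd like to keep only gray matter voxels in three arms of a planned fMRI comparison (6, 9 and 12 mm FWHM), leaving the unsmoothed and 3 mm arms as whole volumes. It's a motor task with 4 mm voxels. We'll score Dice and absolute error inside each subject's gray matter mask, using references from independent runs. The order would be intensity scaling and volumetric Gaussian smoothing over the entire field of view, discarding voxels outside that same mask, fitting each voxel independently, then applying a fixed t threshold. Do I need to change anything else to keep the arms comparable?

Discarding voxels saves space, but does it also change any value that will be scored? That depends on which steps draw on other voxels, and whether they come before or after the discard.

Intensity scaling can depend on a mean taken across the image, so masking first could give the arms different scale factors. Here it is done over the entire field of view, and every arm gets the same scaling.

Smoothing is the more serious candidate. With 4 mm voxels and kernels of 6 to 12 mm, a cortical voxel receives substantial signal from white matter and cerebrospinal fluid. Removing those tissues beforehand would alter the edge values, increasingly so for wider kernels, and confound masking with the very effect being compared. Your order avoids this, because all the mixing has finished before anything is removed. Each retained time series is the same as it would be in the whole volume.

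Does the fit need the missing neighbors? It would if noise estimates were pooled across space, but each voxel is fitted independently, so its effect estimate and t value are unchanged. Thresholding could bring the mask back in through false discovery rate control, cluster extent or a smoothness-based correction. A fixed t threshold uses none of these.

That leaves scoring. Whole-volume arms could be penalized for activation outside gray matter if those voxels counted, but Dice and absolute error are both computed inside the same subject-specific mask used for the discard. All five arms are therefore scored on identical voxels, and the independent references are unaffected by how the arms are stored. The reduced files could not show spread into white matter, but that is outside the stated comparison.

Nothing else needs to change. Keep only gray matter in the 6, 9 and 12 mm arms, in the order you describe, and you will get the same scores as you would from whole volumes.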